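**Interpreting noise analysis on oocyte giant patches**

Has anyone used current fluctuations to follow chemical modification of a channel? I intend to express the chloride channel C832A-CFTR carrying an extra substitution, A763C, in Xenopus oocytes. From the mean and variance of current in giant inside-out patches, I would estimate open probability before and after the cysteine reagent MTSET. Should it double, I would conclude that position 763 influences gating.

**Best answer**

Noise analysis cannot tell you where MTSET acted. In excised HeLa patches, plain C832A-CFTR gains two- to threefold in current without an introduced cysteine. Not every lab gets the same result, and oocytes might differ, but a similar gain could explain your whole doubling.

First give oocyte patches expressing plain C832A-CFTR either 50 µM MTSET or vehicle, then wash, with 1 mM ATP throughout. Match the mutant's phosphorylation state, timing, leak subtraction and analysis. Implicate position 763 only if the mutant's change is clearly unlike the parent's.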